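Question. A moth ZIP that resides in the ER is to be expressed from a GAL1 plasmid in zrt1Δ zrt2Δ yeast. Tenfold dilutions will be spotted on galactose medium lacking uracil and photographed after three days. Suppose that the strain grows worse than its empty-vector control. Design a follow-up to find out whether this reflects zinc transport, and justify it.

Model answer. The protein redistributes something that the cell already holds. Redistribution can do harm by draining the source or by flooding the destination, and poor growth looks the same either way.

The source here is the ER and the destination is the cytosol. Assuming that a zinc-poor host must welcome cytosolic zinc would leave only ER depletion or expression toxicity as explanations, and both could be wrong. Limited evidence shows that an ER/Golgi ZIP can inhibit even this host, probably through cytosolic excess.

I would therefore spot both strains on galactose plates with and without the cell-permeable chelator TPEN, starting at 20 µM and using less if the control suffers. The transporter strain must grow better than it does without TPEN, as a smaller gap alone could mean an inhibited control. If plates allow, I would also try 3 mM ZnCl₂, although worsening there could be two unrelated stresses adding up. Rescue is more informative, because withdrawing zinc should ease neither a zinc shortage nor a general protein burden. I would describe TPEN rescue as consistent with zinc transport into the cytosol.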